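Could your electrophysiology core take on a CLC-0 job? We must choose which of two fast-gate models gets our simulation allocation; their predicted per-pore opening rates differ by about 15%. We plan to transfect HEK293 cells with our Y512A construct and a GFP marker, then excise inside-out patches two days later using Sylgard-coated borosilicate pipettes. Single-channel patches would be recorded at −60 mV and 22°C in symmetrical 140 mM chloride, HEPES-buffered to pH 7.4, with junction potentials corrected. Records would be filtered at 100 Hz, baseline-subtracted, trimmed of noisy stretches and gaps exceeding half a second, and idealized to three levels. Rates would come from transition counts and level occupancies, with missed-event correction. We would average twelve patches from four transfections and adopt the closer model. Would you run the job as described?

A 15% difference leaves little room for systematic error, so I need to consider what each current level represents. Three-level analysis suits wild-type CLC-0 because its two pores gate independently over milliseconds, while the common gate shuts both for seconds. Removing long gaps then leaves nearly pure fast gating.

Does Y512A keep that separation? Tyrosine 512 helps coordinate the central chloride and lies near the gating glutamate, in a region involved in common gating. Replacing it could remove common closures, which would be harmless here, or shorten them, which would not. Closures briefer than half a second would survive trimming and be scored as both fast gates being shut. That would inflate zero-level occupancy and probably lower the calculated opening rate. As a rough illustration, with a per-pore open probability of 0.7, hidden closures occupying 5% of the record would raise the apparent closed time by about 18% while adding few transitions. That could select the wrong model, and averaging twelve patches would preserve the bias.

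The 100 Hz filter also gives me pause, since its dead time is roughly two milliseconds. However, CLC-0 fast-gate dwells at this voltage are ordinarily several times longer, and missed-event correction is included. Chloride, pH, voltage and temperature all affect gating, but they are controlled. Endogenous HEK293 channels should be distinguishable because they lack the characteristic paired, equal steps.

I would run the recordings but change the analysis. I am unsure how this mutant's common gate behaves, but fairly confident that the fixed cutoff risks a bias as large as the difference being tested. I would estimate the opening rate from transitions from the middle to the fully open level, divided by time at the middle level and corrected for missed events, since the common gate must then be open. Before adopting either model, I would also check zero-level dwells and occupancy against independent-pore predictions, treating any excess as possible common closures.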